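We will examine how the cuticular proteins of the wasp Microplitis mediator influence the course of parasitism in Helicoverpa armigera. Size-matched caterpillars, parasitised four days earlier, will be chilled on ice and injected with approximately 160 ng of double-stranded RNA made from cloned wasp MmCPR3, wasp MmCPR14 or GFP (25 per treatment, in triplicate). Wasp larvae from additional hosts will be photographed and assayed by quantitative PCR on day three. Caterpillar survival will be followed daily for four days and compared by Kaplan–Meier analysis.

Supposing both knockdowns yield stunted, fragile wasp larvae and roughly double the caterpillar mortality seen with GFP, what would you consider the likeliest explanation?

Let's start with what cancels. Chilling, wounding and general responses to double-stranded RNA are shared with GFP, so we need something that follows from the sequences.

Could we be silencing the caterpillar's own cuticle genes? GFP wouldn't reveal that, and both insects have CPR proteins with a conserved chitin-binding motif. But we would need near-perfect matches of roughly 20 nucleotides, which protein similarity across such distant orders seldom provides. Both constructs would then have to silence important host genes strongly enough to kill, at only 160 ng, in a caterpillar that degrades double-stranded RNA readily. That is unlikely, and we can check by searching both sequences against host transcripts.

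We should also ask whether timing cancels. We finish eight days after parasitism, around when healthy wasp larvae begin emerging, while stunted ones may lag. However, emergence should, if anything, add deaths to the GFP group. It wouldn't readily produce a doubling in the knockdowns, provided we keep following hosts after emergence.

That leaves the condition of the parasite. A healthy Microplitis larva keeps its host alive while it develops, and weakening it doesn't undo the venom and polydnavirus already delivered. We instead have a compromised caterpillar carrying a failing larva.

So our likeliest explanation is that both proteins are needed for a sound wasp cuticle, and the extra caterpillar deaths are secondary to damaging it. Leaking or dying larvae probably cause tissue injury, harmful immune activation and disrupted host regulation, although these measurements won't separate those routes.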